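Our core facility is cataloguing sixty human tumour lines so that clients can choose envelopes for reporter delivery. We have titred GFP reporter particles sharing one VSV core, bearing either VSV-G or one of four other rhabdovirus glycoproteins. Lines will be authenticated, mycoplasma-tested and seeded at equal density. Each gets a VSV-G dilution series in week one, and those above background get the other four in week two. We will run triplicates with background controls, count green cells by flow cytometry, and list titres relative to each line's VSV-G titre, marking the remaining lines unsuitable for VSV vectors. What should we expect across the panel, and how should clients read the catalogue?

Most of your lines should turn green with VSV-G, probably with titres spanning orders of magnitude, while the other glycoproteins are likely to be more selective. Authentication, mycoplasma testing and background controls cover the obvious sources of false differences. Equal seeding will not equalise growth, but that should matter little when comparing envelopes within a line over a short assay.

The weak point is using VSV-G to decide which lines get tested further. A green cell requires both entry through the glycoprotein and expression from the core. A line with strong antiviral defences may suppress the shared core whatever its envelope, in which case your unsuitable label would be fair. But a line could also fail because it handles VSV-G poorly, for example through scarce surface LDL receptor family proteins, while admitting a glycoprotein that uses another receptor. Week one cannot distinguish these cases. Given the breadth of VSV-G, I would expect few negatives, and some will probably resist everything. Even so, you risk discarding exactly the lines for which clients most need an alternative envelope.

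The same dependence affects the ratios. A line that barely clears background with VSV-G can make a mediocre alternative look outstanding, while a highly permissive line can make a perfectly useful one look poor. Small, noisy denominators will also magnify any drift between the two weeks.

I would run all five envelopes on every line in week two, including the VSV-G negatives, and publish absolute titres from the linear part of each dilution series, with detection limits. Clients should choose the envelope that delivers enough transduction at a practical volume, treating ratios as secondary and as specific to these particle stocks. Only lines that fail with all five should be flagged, as showing no detectable delivery with the envelopes tested.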